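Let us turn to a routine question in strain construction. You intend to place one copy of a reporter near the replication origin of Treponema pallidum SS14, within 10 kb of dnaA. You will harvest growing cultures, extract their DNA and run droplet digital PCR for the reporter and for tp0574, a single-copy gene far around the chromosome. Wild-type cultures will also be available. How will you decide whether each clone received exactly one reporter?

Two single-copy genes need not give equal counts. In SS14, one insert at this site reads about one-third to two-thirds too high against tp0574, probably because partly replicated chromosomes hold extra DNA near the origin. Divide by tp0574, and a perfectly good clone can look as though it has a duplication.

So divide by the gene next door. Using dnaA removes most of the excess, although a true single copy can still land about a fifth above or below 1. Make sure your vector, including its homology arms, lacks that gene. Digest the DNA with an enzyme that separates tandem copies and spares the amplified targets. For each assay, calculate λ = −ln(negative droplets/total droplets), then take λ_reporter/λ_dnaA at equal DNA input.

What counts as one? Let the wild type tell you. Measure the native insertion site against dnaA in replicate cultures harvested like your clones, and use that spread as your single-copy range. Look for extra copies when a clone repeatedly exceeds it. Accept a clone within the range once a vector backbone test is negative and whole-locus PCR or sequencing confirms its structure.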